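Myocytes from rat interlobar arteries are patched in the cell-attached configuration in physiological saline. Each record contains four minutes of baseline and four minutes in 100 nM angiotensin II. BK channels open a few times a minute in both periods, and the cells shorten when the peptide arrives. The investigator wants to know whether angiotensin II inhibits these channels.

Start with what generates the openings. As a rough model at fixed voltage, activity is A(c) × (1 − f), where A rises steeply with cytosolic calcium c, and f is fractional inhibition. The ratio of treated to baseline activity is therefore

R = [A(c₂)/A(c₁)] × (1 − f).

Angiotensin II raises calcium, so the first factor can cancel the second. With so few openings, R is also poorly determined.

Isolating f requires c₂ = c₁ and a larger A. Removing calcium would shrink A and might abolish f, since the inhibitory pathway involves calcium-dependent phospholipase A2. That last risk is inferred from the mechanism. Holding calcium high satisfies both requirements while keeping the enzyme supplied.

So keep 1.8 mM CaCl2 in the bath, add 1 µM ionomycin, and record a stable plateau. Then add angiotensin II with ionomycin maintained. Measure NPo, the time-averaged number of open channels, in each period. The calcium factor becomes one, leaving

f = 1 − NPo(angiotensin II plus ionomycin)/NPo(ionomycin).

Check the assumptions: imaging should show no further calcium rise, unitary amplitude should hold steady, and vehicle-treated plateaus should persist. This f describes imposed high calcium and leaves the physiological size unknown.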